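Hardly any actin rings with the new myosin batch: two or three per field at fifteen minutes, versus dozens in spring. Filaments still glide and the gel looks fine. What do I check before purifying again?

Check the active motor density first. A gel shows purity but not activity, and filaments can glide well on a surface that supports few rings. Run the new myosin at half, one, two and four times your usual loading, alongside a spring aliquot if any survives, using the same actin. If more myosin restores the rings, just adjust the loading.

Next, suspect dead heads, which snag filaments. With sparse actin, compare speed and path curvature against your spring movies. Pauses, pivoting and fragmentation point to dead heads. To remove them, mix the myosin with excess F-actin and 2 mM Mg-ATP, spin cold at about 100,000 g for 20 minutes, and keep the supernatant, remeasuring its concentration. A quicker alternative is to block the coated chamber with 1 µM sheared unlabelled actin, then wash with ATP.

If single filaments behave as they did in spring, or the old myosin also fails, look at the actin. Ring formation depends on filament density and length, so prepare it fresh and try half and double your usual concentration. If filaments keep streaming along the channel, go lower first and wash out unbound actin before adding ATP, since crowding seems to hold them in streams, making rings late and scarce. Roughly 15 filaments/µm², including unlabelled ones, is a starting target, though your motor's optimum may differ. Check any changed coverslip coating or anchoring antibody too.

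Let one slide run for 45 minutes, since rings may simply be late. I'd purify again only if titration and cleanup both fail, especially if the paths remain straighter than in spring.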